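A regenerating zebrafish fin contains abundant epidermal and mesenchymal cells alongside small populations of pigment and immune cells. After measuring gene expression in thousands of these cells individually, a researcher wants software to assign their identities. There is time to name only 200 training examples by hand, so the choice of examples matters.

Remove doublets beforehand, and label the most ambiguous cells that remain. Starting from about 20 marker-chosen examples, train a random forest, calculate entropy (H = −Σ p log₂ p) from each unlabeled cell's class probabilities, label the top ten, and repeat. Settling near the 75th percentile to avoid artifacts is a false economy. On filtered data, it tends to underperform random sampling, which the top-ranked cells tend to beat. Reject suspect cells individually instead. This ordering is not established for heavy doublet contamination or unreliable labels, so compare against random selection wherever trusted annotations exist.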